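Can a standard temperature step spoil a good preparation? Pepsin digests of the milk protein lactoferrin kill or inhibit bacteria, but the heating normally used to stop digestion can greatly weaken them. Active fragments possibly unfold or clump, and a promising candidate gets rejected.

Cold can be costly too. Certain virophages, small viruses that rely on a giant virus of marine protists, reportedly stop being infectious when frozen as free particles. Nobody knows why. Both procedures keep the material and lose its function.

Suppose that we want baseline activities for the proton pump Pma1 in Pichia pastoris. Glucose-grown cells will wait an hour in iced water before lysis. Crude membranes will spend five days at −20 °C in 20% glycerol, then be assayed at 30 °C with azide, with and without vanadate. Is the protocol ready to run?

The protocol treats a stored enzyme as a fresh one, and fragile activities often fail well before the protein disappears. Here storage corresponds to the heat stop or the frozen virophage stock, so our baseline may be too low, or belong to other enzymes.

In Saccharomyces, glucose starvation takes away roughly 80% of Pma1 activity and frozen storage roughly half, even with glycerol. The combination can make it undetectable, leaving vanadate-sensitive activity that is wholly oligomycin-sensitive background. Pichia needs checking, so revise as follows.

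1. Lyse cells without the wait in water, and assay that day.
2. Run wells with no inhibitor, 400 µM vanadate and 40 µM oligomycin.
3. Subtract the drop caused by oligomycin from the drop caused by vanadate.
4. Retest a portion after five days frozen, and keep to fresh membranes unless the corrected rates match.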